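When an incidental trait contributes to a score, groups that differ in that trait can appear to differ in whatever the score is meant to measure.

Evolutionary biologists, for example, judge repeatability by the proportion of mutated genes common to replicate populations. Mutations that appear briefly in just one population add to the total without adding to the overlap. They lower the score although the enduring changes are untouched.

Biochemists meet the problem when they infer binding from the slowed rotation of a fluorescent probe. Nucleic acids in a cell extract raise the reading too, probably through viscosity, so an extract rich in them appears to contain target that is not there.

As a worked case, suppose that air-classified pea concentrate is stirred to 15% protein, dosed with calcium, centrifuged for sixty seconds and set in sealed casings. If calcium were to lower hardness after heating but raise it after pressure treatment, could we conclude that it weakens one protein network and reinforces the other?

Here the score is hardness and the incidental trait is void content, which, like the brief mutations, pulls the score down. Calcium can gel the suspension weakly before processing, enclosing air that a short centrifugation fails to release. It is a particular fact of these gels that heat merges the bubbles while pressure reduces them. Voids are therefore a probable contributor to the softening, although coarse protein aggregation may also matter.

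The conclusion requires further evidence. Measure the storage modulus of each set gel within its linear range, and compare photographs of cut surfaces. A rise in both modulus and hardness supports reinforcement in the pressure-set gels. In the heated gels, a steady modulus with growing voids points to defects, and weakening is plausible if the modulus also falls and no voids are seen.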